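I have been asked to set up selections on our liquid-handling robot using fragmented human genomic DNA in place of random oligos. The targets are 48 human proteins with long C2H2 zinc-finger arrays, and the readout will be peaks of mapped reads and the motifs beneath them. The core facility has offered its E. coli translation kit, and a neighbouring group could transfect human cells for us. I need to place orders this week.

First I must order wheat germ extract, since the origin of the protein is likely to decide more than any robot setting. Genomic fragments still need an active array to catch them. I can hope for about half my targets to work this way, but only a sixth or so from human lysate and a tenth from the bacterial kit. Pairing human DNA with human-made protein sounds natural, yet it would probably cost me most of my motifs.

I will put the inserts behind SP6 and N-terminal eGFP, adding array-only constructs for the big ones. At 5 µL of coupled reaction per selection per cycle, three cycles need 15 µL per construct. The robot will capture protein on anti-GFP beads, wash off the template and add fragments in zinc-containing buffer.

I won't rank wells by brightness or band quality, as neither predicts enrichment. Reproducible motifs will be my test, and lysate my fallback. Those odds are loose estimates, so my pilot will compare sources side by side on identical constructs, known binders among them.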